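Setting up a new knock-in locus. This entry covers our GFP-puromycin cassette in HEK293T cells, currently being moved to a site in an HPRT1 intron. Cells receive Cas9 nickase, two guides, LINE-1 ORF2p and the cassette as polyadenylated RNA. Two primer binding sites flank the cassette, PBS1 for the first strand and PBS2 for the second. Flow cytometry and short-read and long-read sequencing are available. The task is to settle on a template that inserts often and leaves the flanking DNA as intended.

Most people first try prime editing lengths, such as 13 nt for PBS1 and 17 nt for PBS2, and sort for GFP. This can leave only half the PBS1 reads clean while PBS2 exceeds 95%. ORF2p prefers poly(A) and tolerates mismatched primers, so the flap apparently primes on the tail, even if it is not T-rich. The cassette still expresses.

1. Make both sites about 30 nt. This is the main design choice, and it can bring PBS1 to around 80% clean with little change in insertion rate. Expect fewer insertions at 50 nt.
2. Record the insertion rate and sequence each junction separately in independent transfections, because one end does not vouch for the other.
3. Cut gels broadly and widen the analysis window. Losing insertions of tens of bases or deletions of 40–80 bp inflates accuracy.
4. For each junction, calculate accuracy as indel-free reads divided by all quality-passing reads, so that faulty products stay in the denominator.
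5. Align the commonest faulty alleles to the entire RNA to find their source. Tail priming adds the stretch between PBS1 and the tail, often with an A/T run or a second PBS1. Count deletions separately, as they may have another cause.
6. If tail-derived insertions dominate, try a longer PBS1. If other errors persist, change guides. Weigh accuracy against insertion rate, since either can limit the number of usable cells.
7. Resequence both junctions after any redesign, because payload deletions can appear beside PBS2. Confirm the whole cassette with spanning long reads.

The percentages are only guides. Evidence on length is limited and does not separate the effects of the two sites, and some loci are much cleaner than others. When in doubt, run short and 30 nt designs side by side at your locus.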